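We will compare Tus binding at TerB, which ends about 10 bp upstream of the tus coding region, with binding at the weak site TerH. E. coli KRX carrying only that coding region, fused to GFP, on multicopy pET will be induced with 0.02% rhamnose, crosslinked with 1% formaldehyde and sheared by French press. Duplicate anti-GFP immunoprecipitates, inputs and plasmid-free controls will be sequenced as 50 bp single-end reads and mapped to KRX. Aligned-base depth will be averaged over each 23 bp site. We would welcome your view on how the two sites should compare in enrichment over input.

I'll follow the DNA from the cell to the final ratio. Tus-GFP is made from the plasmid, binds chromosomal Ter sites and is fixed there by formaldehyde. TerB holds Tus much more tightly than TerH does, so it should start with higher occupancy. Could induction fill both sites and erase the difference? That needs enough free Tus to saturate TerH, with crosslinking equally efficient at both. T7-driven expression could narrow the gap, but much of the excess protein will be taken up by nonspecific DNA, and a short-lived complex is generally less readily trapped. Complete equality seems the less likely outcome.

After shearing, bound fragments are retained on the beads, while most others wash away. Plasmid fragments will be abundant in the input and will also carry over into the immunoprecipitate. Their tus reads will map to the chromosomal gene, making a tall block beside TerB. Could that spill into the site? The plasmid contains only the coding region, so its match to the chromosome stops about 10 bp short. Reads crossing that boundary continue into vector sequence and will be clipped or rejected. A chance match might add a few bases, but would hardly bridge the gap and cover a 23 bp site. Read extension or broad bins could cause spillover, but aligned-base depth involves neither.

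Sequencing then leaves behind everything except 50 bases at one end of each fragment, so some captured fragments contribute no depth over the site itself. That applies similarly to both sites. Dividing by input accounts for their different chromosomal copy numbers, and the plasmid's share of each library scales both enrichments alike.

I expect TerB to show clearly greater enrichment over input than TerH, with TerH weak or near the plasmid-free background. I would read that as real preferential binding, without treating the fold difference as a ratio of affinities.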